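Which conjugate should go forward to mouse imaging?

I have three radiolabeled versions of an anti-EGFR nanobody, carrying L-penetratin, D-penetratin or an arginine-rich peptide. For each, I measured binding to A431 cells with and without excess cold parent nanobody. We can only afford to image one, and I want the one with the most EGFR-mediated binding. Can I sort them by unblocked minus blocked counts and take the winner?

First test every conjugate on EGFR-negative cells, with and without the cold nanobody, alongside your A431 cells. Use a knockout if possible, and match cell amount, concentrations, time and temperature.

The parent nanobody can compete away some binding that has nothing to do with EGFR, even though it carries no peptide. How much may vary with the peptide and its stereochemistry, so your winner could simply have the most displaceable background. You cannot read your current scores as "at least this much targeting."

Convert the counts to percent of added activity, and give each candidate its own corrected score:

Score = (A431 unblocked − A431 blocked) − (negative unblocked − negative blocked).

Rank on that, propagating all four errors, and treat gaps within the uncertainty as unresolved. Also divide each score by unblocked A431 binding, since a strong binder may still be mostly nonspecific.

This adjustment has not been validated, so see whether the two blocked values agree before committing animals. If A431 stays higher, titrate the competitor on both lines and regard the ranking as provisional.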